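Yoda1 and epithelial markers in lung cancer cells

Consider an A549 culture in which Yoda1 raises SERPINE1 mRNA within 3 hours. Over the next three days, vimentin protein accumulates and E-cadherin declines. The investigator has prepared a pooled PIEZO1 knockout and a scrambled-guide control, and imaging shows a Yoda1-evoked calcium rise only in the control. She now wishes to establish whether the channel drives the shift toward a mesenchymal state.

The calcium result describes minutes of channel activity. Over days, a compound may act through additional routes, even on markers known to respond to calcium. Removing PIEZO1 often abolishes Yoda1's slow effects, including those at four days. However, early transcript responses can be clearly weakened while protein changes at 24–72 hours are only partly reversed. Each endpoint therefore needs its own test.

1. Treat knockout and scrambled cells side by side, each with time-matched vehicle, in at least three independent experiments. Compare their baseline marker levels.
2. Verify loss of the Yoda1 calcium response at every passage used, up to the highest dose. Genotype the pool and keep passage numbers low.
3. Confirm that ATP still raises calcium and EGF still induces the markers. Generally unresponsive cells would mimic channel dependence.
4. Measure early transcripts and late proteins across several doses. A graded response alone does not establish specificity.
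5. For every endpoint, calculate the retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero indicates complete dependence and one indicates none. Give its uncertainty, since weak control responses make R unstable. Test the genotype-by-treatment interaction with experiment as a block.
6. Confirm with an independent perturbation such as siRNA. Test the calcium dependence of early responses with an intracellular chelator such as BAPTA-AM.

Rest the mechanism on doses and endpoints with strong control responses and low R, and assign to PIEZO1 only what its removal eliminates. A surviving vimentin response proves neither failed editing nor off-target action. Because a pool can retain functional cells, validated null clones are needed to separate the explanations.

Results differ between laboratories for untested reasons. The evidence for persistence is narrow and does not separate exposure time from readout type. Assume neither outcome in your own cells, and check again before extending a finding to other agonists or mechanical activation.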